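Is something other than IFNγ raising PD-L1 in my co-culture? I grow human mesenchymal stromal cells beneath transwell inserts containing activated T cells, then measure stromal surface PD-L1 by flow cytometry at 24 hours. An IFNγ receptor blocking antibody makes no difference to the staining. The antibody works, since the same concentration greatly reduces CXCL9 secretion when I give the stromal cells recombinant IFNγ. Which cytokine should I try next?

Stay with IFNγ until you have shown that your antibody can stop it from inducing PD-L1. Two outputs of one receptor can reach their ceilings at very different ligand concentrations. If PD-L1 is the more sensitive one, the signal leaking past the antibody could hold it at maximum while CXCL9 collapses. I cannot tell whether that is so in your cells, but you can check.

1. Titrate recombinant IFNγ on stromal cells alone, measuring PD-L1 and CXCL9 at 24 hours. Keep diluting until PD-L1 staining matches untreated cells.

2. Work out how much blockade you need. Find your antibody-treated CXCL9 value on the CXCL9 curve, read off the equivalent IFNγ dose, and see where that dose falls on the PD-L1 curve. It needs to be near the bottom. For a simple competitive blocker, effective ligand is L/(1 + B/K), with L the ligand concentration, B the blocker concentration and K its dissociation constant. Treat that as a rough guide for an antibody.

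3. Titrate the antibody with PD-L1 as the readout. This step matters most. Use an IFNγ dose that gives full PD-L1 induction and is at least what the T cells plausibly deliver. Select an antibody concentration that holds staining near baseline without harming viability.

4. Run stromal cells alone, with T cells, and with recombinant IFNγ, each with blocking antibody or matched isotype control.

5. Cross-check by knocking down IFNγ in the T cells, and measure the protein in lysate and medium. A partial knockdown may still leave PD-L1 saturated. If knockdown works and the antibody does not, consider incomplete blockade or off-target effects.

If the antibody blocks PD-L1 induction by recombinant IFNγ and the co-culture response is unchanged, you have grounds to try other cytokines. If that control fails, report that the antibody did not lower PD-L1, but that blockade was not shown to be sufficient and IFNγ remains a candidate.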